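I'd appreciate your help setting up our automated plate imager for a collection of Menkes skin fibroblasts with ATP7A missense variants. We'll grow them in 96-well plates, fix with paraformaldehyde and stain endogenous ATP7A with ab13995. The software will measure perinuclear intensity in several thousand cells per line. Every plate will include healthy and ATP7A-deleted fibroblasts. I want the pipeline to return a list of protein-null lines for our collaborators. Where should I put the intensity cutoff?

The usual approach is to set the cutoff just above the deleted wells and call everything beneath it null, but that list would include lines with plenty of ATP7A. With these cells, this antibody and this fixative, something like a third of unstained missense lines have a normal Western band. Imaging thousands of cells makes the staining measurement more precise without turning it into a measure of total protein.

Use the cutoff to choose which lines get blotted.

1. Set it at the upper edge of the deleted wells' range on each plate, and confirm that healthy wells lie clearly above it.
2. Have the software label lines below it "not detected by staining, protein level unknown". Flag borderline lines as well, since a small drop in protein can leave very little signal.
3. Grow the flagged lines in dishes and make lysates. Load 25 µg per lane, giving every gel its own healthy and deleted samples.
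4. Probe overnight at 4 °C, diluting ab13995 1:1,000 and anti-GAPDH 1:5,000. Check that the ATP7A band appears in the healthy lane and not the deleted one, then score each line as normal, reduced or undetectable after allowing for loading.
5. Relabel lines with normal bands "protein present, location unresolved". Do not let the pipeline assign them a compartment or a trafficking defect from the empty perinuclear region.
6. For reduced or undetectable bands, measure mRNA and sequence RT-PCR products covering the mutated exon. Run healthy cells in parallel so that their natural skipping of exon 10 is not blamed on a variant.

A plate-based qPCR screen may look like a convenient replacement for the gels, but normal transcript amounts occur both with normal protein and with none detectable. Budget for the blots now, and give your collaborators as nulls only the lines that have no detectable band.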